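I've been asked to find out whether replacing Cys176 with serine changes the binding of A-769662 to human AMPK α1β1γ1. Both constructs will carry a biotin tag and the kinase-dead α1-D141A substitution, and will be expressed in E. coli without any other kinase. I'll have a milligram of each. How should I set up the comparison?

I'd be assigning any difference to one side chain, yet a residue can also feed a second process that affects the measurement. Trimming a 14-3-3 binding tail reduces its phosphorylation along with its affinity, so cell assays exaggerate the affinity loss.

With active AMPK, I'd face that problem. Bacterial wild-type autophosphorylates about 60% of its β1-Ser108, stabilising the drug pocket, while C176S stays functional but gains none detectable. The cysteine could get credit for the phosphate's work.

But that gap requires a parent able to phosphorylate itself. D141A prevents this in both my constructs, so C176S has no phosphate to take away. I'll purify them identically, with no kinase or phosphatase step, capture similar amounts on a streptavidin sensor, and compare affinities from the same drug series.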